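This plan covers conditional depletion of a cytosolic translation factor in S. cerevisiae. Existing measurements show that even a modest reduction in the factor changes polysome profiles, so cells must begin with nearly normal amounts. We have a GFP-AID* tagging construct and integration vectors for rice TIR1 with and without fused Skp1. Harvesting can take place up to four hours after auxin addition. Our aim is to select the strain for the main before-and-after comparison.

Receptor choice. Skp1-TIR1 will be the primary candidate. It might seem the riskier option, because tethering should aid ligase assembly and strengthens depletion in fission yeast. In budding yeast, however, it tends to act more slowly and leave the baseline nearly intact. Plain TIR1 is faster but can remove around a third of a target before induction, which would compromise our untreated sample. We can afford the roughly three hours the fusion needs in the cytosol. Because this expectation comes from limited reporter work, with no established mechanism, we will run plain TIR1 alongside it.

Construction. Both receptors will use one medium-strength promoter, as strong expression increases leak. The tag will occupy a terminus unnecessary for function. If basal loss persists, we will try Cup1 as a cap on the degron's outer end. Any other cap would need separate validation.

Baseline. F will denote background-subtracted fluorescence. For independent cultures without auxin, we will calculate leak = 1 − F(receptor)/F(no receptor). The denominator will come from the identical tagged construct, so that effects of the tag on brightness are not counted as degradation.

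Kinetics. Early log cultures will receive 1 mM of the auxin NAA, and we will record F(t)/F(0) every thirty minutes for four hours. This spacing suits a cytosolic protein, whereas a nuclear one with plain TIR1 would require readings minutes apart. The receptor-free strain will also be treated, to measure any fall in fluorescence caused by NAA alone.

Decision. We will retain the least leaky design that reaches at least 90% depletion by harvest. Baseline and depletion will be reported together, since normalized curves conceal protein lost before time zero.

Validation. Untreated tagged and untagged strains will be compared by immunoblot against the factor and by polysome profile. Normal growth will not count as proof of neutrality, even with the fusion.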